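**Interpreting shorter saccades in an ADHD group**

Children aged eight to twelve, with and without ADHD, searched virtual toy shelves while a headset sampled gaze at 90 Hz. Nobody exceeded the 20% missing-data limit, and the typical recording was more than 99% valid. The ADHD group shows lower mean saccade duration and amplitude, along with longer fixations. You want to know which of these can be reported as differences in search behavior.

**Background.** The headset builds each saccade from around five gaze samples. Whenever it briefly loses the eye, a saccade may end early, become two events or vanish. Longer movements are likelier to meet a gap, so the averages can drift downward in whichever group is harder to track. Being 99% valid offers no guarantee, because the missing samples may be concentrated in the small share of time spent on saccades. A stricter cutoff may still leave the groups unequal.

**Diagnosis.** For each child, divide invalid samples by all samples in the analyzed search period and multiply by 100. Test the group difference in this percentage with a Wilcoxon rank-sum test. Draw scatterplots of all three outcomes against it. Handle any other task separately.

**Action.** Using one mean per child, run two models for each outcome:

- The baseline is `outcome ~ group + age + sex`.
- The adjusted model is `outcome ~ group + age + sex + percent_invalid`.

The second, with loss entered as a continuous number, is essential if loss differs by group. Do not skip it on the grounds that restlessness is part of ADHD. When restlessness interrupts tracking and the interruption shortens a measured saccade, that shortening is an artifact. A random intercept for child is needed only if you keep multiple rows each.

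Tabulate the two group effects and the loss slope with confidence intervals. Look at whether the effect itself falls or its interval simply grows, as happens with correlated predictors. Make sure the groups share a range of loss, without which adjustment cannot help. Where a handful of children dominate, omit them in a refit or use `log(1 + percent_invalid)`.

**Reporting.** Outcomes that hold up are robust to data loss. For the rest, write that the difference could not be separated from tracking quality. Avoid declaring them false, because loss may reflect symptom severity. The clipping explanation is plausible but little tested, so judge its impact from your own two fits.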